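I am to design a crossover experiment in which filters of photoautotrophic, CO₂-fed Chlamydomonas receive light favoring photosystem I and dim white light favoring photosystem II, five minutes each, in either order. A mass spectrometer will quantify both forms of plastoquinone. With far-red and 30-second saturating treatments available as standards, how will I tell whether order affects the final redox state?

I can't assume my standards bracket everything. On filters, photoautotrophic Chlamydomonas has about two-thirds of its plastoquinone reduced after five minutes of such white light, but only half or so after saturation, even with DBMIB inhibiting reoxidation. Truncation could erase an order effect.

I'll share each culture between saturation and my most reducing sequence, with handling time matched. If the sequence keeps winning, my standard isn't a ceiling. My first move is to try reporting F, reduced over total, before 100 × (F − F_far-red)/(F_sat − F_far-red). That index stays untruncated.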